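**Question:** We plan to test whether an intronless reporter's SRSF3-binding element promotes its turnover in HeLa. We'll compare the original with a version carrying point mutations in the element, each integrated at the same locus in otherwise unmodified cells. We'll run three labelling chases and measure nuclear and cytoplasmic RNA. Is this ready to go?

**Best answer:** Inferring a function from its removal gets risky when shared equipment disappears too, because the intended loss takes all the credit. That is the trouble with SRSF3 knockdown in HeLa. It also depletes the exosome adaptor NEXT, so even bound transcripts may be stabilised indirectly, and the western needs to include RBM7, ZCCHC8 and MTR4.

For that to happen, though, the cell has to lose SRSF3. Yours keep their normal supply, and only a few bases of one reporter differ. There is no depletion to pull NEXT down, and so no reason to add those blots.

Run it as written. Compare decay across the three chases, using both fractions as planned to distinguish destruction from altered export.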